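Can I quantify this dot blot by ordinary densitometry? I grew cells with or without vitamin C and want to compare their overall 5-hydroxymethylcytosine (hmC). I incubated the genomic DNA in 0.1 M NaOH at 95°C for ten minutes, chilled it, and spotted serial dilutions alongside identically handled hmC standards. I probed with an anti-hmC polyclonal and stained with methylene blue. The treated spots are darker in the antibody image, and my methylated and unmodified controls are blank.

Yes, ordinary densitometry suits this blot. There would be an extra concern if you had probed intact duplexes, where an antibody may recognize hmC differently according to the cytosine on the facing strand. Blank methylated controls would not rule that out. Your hot alkali step separated the strands, however, so that concern does not apply.

Use an unsaturated image, measure each spot with the same size of selection, and subtract local background. Keep only dilutions where signal rises proportionally with DNA and falls within the range of your standards. Convert those intensities to standard equivalents using the standard curve, then divide by DNA loading from the methylene blue stain, checking that the stain is also in its linear range.

Average the usable dilutions to get one value per culture. Your fold change is the mean for treated cultures divided by the mean for untreated cultures. Estimate uncertainty from independent cultures, since dilutions of one extract are only technical replicates. You can report the result as a relative change in global hmC.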